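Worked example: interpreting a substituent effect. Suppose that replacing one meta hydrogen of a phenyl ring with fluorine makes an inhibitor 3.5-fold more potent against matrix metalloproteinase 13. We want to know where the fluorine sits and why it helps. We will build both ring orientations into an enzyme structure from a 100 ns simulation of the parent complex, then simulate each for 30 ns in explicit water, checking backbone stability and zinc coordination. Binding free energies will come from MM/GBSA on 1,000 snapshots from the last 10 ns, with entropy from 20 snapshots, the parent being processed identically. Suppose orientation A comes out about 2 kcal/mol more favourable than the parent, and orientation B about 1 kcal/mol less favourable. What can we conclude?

Orientation A is a reasonable hypothesis, but these numbers establish neither where the fluorine sits nor why it helps.

A 3.5-fold gain in potency corresponds to RT ln 3.5, or about 0.74 kcal/mol. Can the calculation resolve that? Entropy terms vary by several kcal/mol between snapshots, so averaging 20 leaves roughly 1 kcal/mol of uncertainty. The 1,000 energy snapshots are correlated samples from one short trajectory, and an independent run could shift their mean by roughly 1–3 kcal/mol, even with a stable backbone. Errors around the shared zinc site should partly cancel between ligands, but sampling errors add, and errors in fluorine's interactions remain. Each difference is therefore uncertain by roughly 2–4 kcal/mol, comparable to the gap between A and B and well above the effect being explained. A's agreement in sign with experiment could easily be chance.

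To go further, run replicated alchemical free energy calculations for both orientations, which can approach the required precision. A crystal structure of the fluorinated complex would test the position directly.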